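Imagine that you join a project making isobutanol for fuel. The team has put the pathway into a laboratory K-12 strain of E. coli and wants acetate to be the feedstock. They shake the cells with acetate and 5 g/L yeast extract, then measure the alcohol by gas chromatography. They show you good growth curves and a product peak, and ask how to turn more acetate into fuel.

Ask whether that peak survives leaving acetate out. Cells can thrive on yeast extract and make their product from it, too. You can subtract that contribution, but arithmetic won't make them convert acetate.

So change what you feed them. Try a defined acetate medium with vitamins and one opening dose of aspartate, roughly 0.9 grams per liter. Try deleting ldhA and adhE as well, even though you're supplying air. We're borrowing this from acetoin and butanediol production in strain W, so confirm it for isobutanol by comparing titers with and without acetate.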